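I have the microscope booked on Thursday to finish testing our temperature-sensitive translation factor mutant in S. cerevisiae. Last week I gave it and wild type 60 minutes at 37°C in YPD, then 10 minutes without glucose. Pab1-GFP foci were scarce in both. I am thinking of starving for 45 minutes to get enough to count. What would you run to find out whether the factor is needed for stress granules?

Cut the heating, because an hour at 37°C can suppress granules in both strains and mask a difference. Keep starvation at 10 minutes, since foci may be fading by 30. On Thursday, resuspend cells grown at 25°C in prewarmed 37°C YPD for just 10 minutes before the warm washes. Include fed and unshifted controls. Check that wild-type induction (starved minus fed percentage with foci) stays near its unshifted level, then ask whether the mutant's falls substantially further. If it doesn't, try an hour at 33°C, and confirm inactivation before trusting a negative.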